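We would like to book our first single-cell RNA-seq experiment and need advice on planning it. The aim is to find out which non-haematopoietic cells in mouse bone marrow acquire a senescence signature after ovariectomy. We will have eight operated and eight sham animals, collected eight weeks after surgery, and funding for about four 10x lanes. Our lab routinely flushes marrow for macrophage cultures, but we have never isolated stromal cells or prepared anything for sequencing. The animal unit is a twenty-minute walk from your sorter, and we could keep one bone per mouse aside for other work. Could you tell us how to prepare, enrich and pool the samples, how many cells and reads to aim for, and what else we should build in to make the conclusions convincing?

I'd run two sham and two ovariectomy lanes, each pooling four individually hashtagged mice, using sorted cells from digested marrow and bone. Flushing alone loses much of the stroma. Book a pilot first to check yield and hashtag staining.

Bring intact femurs and tibias over on ice and digest near the sorter if possible. Otherwise, transport washed cells on ice. Flush the plugs, crush the bones, and digest both in fresh collagenase I (3 mg/ml), dispase (4 mg/ml) and DNase I in HBSS with calcium and magnesium. Use two or three 15-minute rounds at 37°C, collecting released cells into cold buffer with 2% serum.

Lyse red cells, deplete CD45 and Ter119 cells magnetically, then stain and hashtag. Sort live cells negative for CD45, Ter119 and CD71 through a 100 µm nozzle. Include CD31 so you can cap endothelium if it dominates. Pool mice equally in EDTA-free PBS with 0.04% BSA, aiming for over 85% viability. Process over two days, with one lane per condition daily. If hashtags work well, mixing both conditions in every lane is better still, while separate pools remain interpretable if they fail.

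Aim to recover 10,000 to 15,000 cells per lane at 40,000 to 50,000 read pairs per cell, plus about 2,000 for hashtags. Expect some haematopoietic contamination.

Compare conditions by pseudobulk within each cell type, with the mouse as the replicate. Choose your signatures beforehand, such as SenMayo alongside Cdkn1a and low proliferation. Cdkn2a is poorly detected, and standard 3′ reads cannot separate p16 from Arf. Score dissociation stress too, because it overlaps with inflammatory senescence genes.

Record uterine weights to confirm the ovariectomies. Fix one femur per mouse for micro-CT, followed by p16 RNAscope and telomere-associated damage foci with markers for your candidate population. Finding the same change in undigested tissue will do most to convince reviewers.

Include perilipin and LepR on those sections, because ovariectomy increases marrow fat and most mature adipocytes are lost during digestion and sorting. They can carry much of the p16 signal after repeated marrow injury, though that may not hold after ovariectomy. Compare cell numbers and percentage positive separately for adipocytes and stroma, using z-stacks to check which cell owns each nucleus.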